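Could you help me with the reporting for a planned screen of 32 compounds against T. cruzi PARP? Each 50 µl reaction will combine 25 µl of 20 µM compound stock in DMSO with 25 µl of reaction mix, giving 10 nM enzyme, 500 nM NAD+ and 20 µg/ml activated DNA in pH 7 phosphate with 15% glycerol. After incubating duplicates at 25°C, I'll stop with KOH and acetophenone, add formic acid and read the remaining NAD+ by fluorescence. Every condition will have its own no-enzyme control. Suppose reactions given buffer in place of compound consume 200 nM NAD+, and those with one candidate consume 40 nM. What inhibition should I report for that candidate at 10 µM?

The arithmetic gives 1 − 40/200, or 80% less NAD+ consumption, but assigning that loss to the candidate requires the two reactions to be otherwise alike. Here, 25 µl of DMSO stock in a 50 µl reaction gives 10 µM compound in 50% DMSO, while the buffer reference contains no DMSO.

Enzyme assays commonly tolerate around 1% DMSO. At 50%, roughly 7 M, it changes protein hydration, folding and substrate binding, and may disturb the interaction with DNA that activates PARP. The solvent would need to remove four-fifths of the activity to explain the entire result, which is quite plausible at this concentration. Even if it only halved consumption to 100 nM, the candidate's own inhibition would be 60%. The glycerol cannot be relied on to protect the enzyme.

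The no-enzyme controls account for effects of compound and solvent on the fluorescence baseline, but they cannot reveal damage to an enzyme they do not contain. The likeliest outcome is that most or all of the 32 compounds will look inhibitory, including the inactive ones.

No inhibition value should be reported for the candidate from this design, because the 80% describes compound and solvent together. The stocks should instead be prepared at 1 mM, so that 0.5 µl per 50 µl reaction gives 10 µM compound in 1% DMSO, with buffer making up the volume. A short DMSO titration should confirm that the enzyme tolerates this level, and the reference and no-enzyme wells should contain the same amount. Percentage inhibition is then 100 × (1 − consumption with compound/consumption with matched vehicle). If the values are still 40 and 200 nM under those conditions, 80% inhibition at 10 µM can be reported.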